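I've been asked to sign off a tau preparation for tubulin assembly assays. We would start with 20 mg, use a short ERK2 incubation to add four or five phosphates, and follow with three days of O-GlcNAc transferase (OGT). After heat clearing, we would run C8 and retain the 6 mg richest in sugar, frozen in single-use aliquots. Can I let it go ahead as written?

The word I keep returning to is "richest". It assumes that position in the peak will report one property, although the molecules will by then differ in two. If the unwanted variation moves them about more than the wanted one does, cutting the peak mostly selects for the wrong thing.

Four or five phosphates sounds mild, but that is an average over many combinations of sites. Those forms probably swamp the sugar's little retention shift, and even this light phosphorylation leaves no detectable O-GlcNAc enrichment on C8. We would throw away most of our tau and keep 6 mg no better than the crude mixture. A weak effect on assembly might then be blamed on the sugar's unimportance, when too little was there.

Would reversing the order cost much? Even heavy phosphorylation helps OGT only about 1.4-fold, and the sugar hardly alters ERK2's overall count, though nearby sites can lose some phosphate under moderate kinase activity.

So I'll enrich while the tau is unphosphorylated. I'll glycosylate at 0.8 mM with 10 µM OGT and 10 mM UDP-GlcNAc for three days at 31°C, then choose narrow C8 fractions by mass. The poor ones get desalted and sent round again. Two rounds should give 6–7 mg averaging two sugars, and that pool goes to ERK2.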